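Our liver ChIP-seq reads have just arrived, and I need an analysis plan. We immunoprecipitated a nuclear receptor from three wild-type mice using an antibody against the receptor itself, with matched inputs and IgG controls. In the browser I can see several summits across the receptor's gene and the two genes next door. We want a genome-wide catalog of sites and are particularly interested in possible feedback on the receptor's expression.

The standard route is to call peaks against input, filter with the control and keep reproducible sites. Its weakness appears when the factor comes from a BAC transgene absent from the control, since surplus copies can generate convincing peaks throughout the cloned interval.

Your mice are wild type, so there are no such copies, and the standard route applies. Run it across the genome without masking the receptor's surroundings. Retain the nearby summits if they pass your normal thresholds, then test feedback with expression measurements, because occupancy alone does not establish regulation.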